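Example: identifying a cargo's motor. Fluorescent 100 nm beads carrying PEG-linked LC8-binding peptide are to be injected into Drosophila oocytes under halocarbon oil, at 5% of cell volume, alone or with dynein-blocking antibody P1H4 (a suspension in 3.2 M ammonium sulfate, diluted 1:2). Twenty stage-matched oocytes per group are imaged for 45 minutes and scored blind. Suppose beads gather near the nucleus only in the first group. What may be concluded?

Perinuclear fluorescence reports where beads end up, which depends on their mobility and the oocyte's health as well as on motors. The second group receives both antibody and its storage salt. A twofold dilution leaves 1.6 M ammonium sulfate, and injection at 5% of cell volume gives roughly 80 mM after mixing. That adds about 240 mM ionic strength, more than doubling the normal value, with far higher levels at the needle tip. Such a load can weaken motor binding, disturb pH and draw in water, and oil offers no bath into which salt can escape. Molar sulfate can also aggregate PEG-coated beads before injection. An irrelevant antibody in this vehicle could therefore abolish accumulation too.

Accumulation in the first group also need not reflect peptide-mediated motor attachment. Dynein's intermediate chains already occupy LC8's binding grooves, and streaming or nonspecific binding could redistribute beads.

The result shows only that the antibody preparation prevents accumulation, with salt a sufficient explanation, so it does not identify dynein. P1H4 should be exchanged into injection buffer and compared with identically treated isotype IgG, checking bead dispersion and including nonbinding-peptide beads. Loss of accumulation specifically with desalted P1H4 would support dynein dependence.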